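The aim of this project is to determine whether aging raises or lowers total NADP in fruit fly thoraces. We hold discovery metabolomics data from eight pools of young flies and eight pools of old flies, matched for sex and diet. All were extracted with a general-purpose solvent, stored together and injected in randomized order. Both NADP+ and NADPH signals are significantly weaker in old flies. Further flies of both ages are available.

**Status of existing data.** The decline is a hypothesis. Age may alter extract chemistry, and with it cofactor survival and ionization, enough to reverse a comparison despite randomization. How often this happens is unknown, so we will test it directly.

**Consistency check.** We will review NADP precursors and pentose phosphate intermediates for contradictions. Remeasurement will proceed either way.

**Primary measurement.** Five fresh pools per age will be homogenized immediately in cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Following three minutes on ice, each 100 µL will receive 9 µL of 15% ammonium bicarbonate to protect NADPH. Extracts will be centrifuged cold and assayed that day by targeted LC-MS, using labeled internal standards and a new calibration curve for each form.

**Acceptance criterion.** Each cofactor will be spiked separately into the solvent for extra pools of both ages, and conversion monitored. Recovery equals (spiked − unspiked) / amount added. Any age difference in recovery must be much smaller than the claimed effect.

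**Reporting.** We will present both forms, their molar sum per unit protein, and the old-to-young ratio with its confidence interval. The validated result takes precedence, and any disagreement will be disclosed.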